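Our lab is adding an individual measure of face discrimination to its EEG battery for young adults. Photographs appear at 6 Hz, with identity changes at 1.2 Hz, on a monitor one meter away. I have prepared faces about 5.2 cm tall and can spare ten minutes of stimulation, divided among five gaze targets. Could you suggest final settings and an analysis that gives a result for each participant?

Enlarge the photographs before doing anything else. Yours span about 3°, which greatly reduces the identity signal. At two minutes per target, roughly six participants in seven would miss significance somewhere. Compact faces do not evidently make gaze position irrelevant, and central fixation will not rescue them.

1. Make the faces at least 11.7 cm tall, or about 6.7° at your distance. Going larger adds little detection.
2. Estimate the share passing all k targets as p^k. At this size, p is roughly 0.85 to 0.9, so five targets give about half, a cautious estimate.
3. Record two one-minute trials each at the left eye, right eye, nose, mouth and just below the nasion. Should the battery shrink to one target, keep the last and allow for about one miss in seven. Support for that particular spot is limited, so compare targets in your pilot.
4. Identify the 1.2 Hz harmonics in the group spectrum, excluding 6 Hz and its multiples. Add the segments centered on them for each participant and target, pooling occipitotemporal channels.
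5. Estimate noise from about 20 nearby bins, discarding the immediate neighbors and the two most extreme values. Subtract the noise mean from the central amplitude, then divide by the noise SD. Accept z above 1.64.
6. Inspect detection before ranking targets, and do not rank them if most participants fail at least one. Otherwise, call a target preferred when its noise-subtracted amplitude lies over 2.5 scaled median absolute deviations above that participant's median.

Use the 6 Hz response only to verify that the visual system followed the stream, since undersized faces drive it too. Noise near threshold can mimic a preference, so confirm each with a fresh recording. Retest apparent poor discriminators at other targets, with longer recordings if possible.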